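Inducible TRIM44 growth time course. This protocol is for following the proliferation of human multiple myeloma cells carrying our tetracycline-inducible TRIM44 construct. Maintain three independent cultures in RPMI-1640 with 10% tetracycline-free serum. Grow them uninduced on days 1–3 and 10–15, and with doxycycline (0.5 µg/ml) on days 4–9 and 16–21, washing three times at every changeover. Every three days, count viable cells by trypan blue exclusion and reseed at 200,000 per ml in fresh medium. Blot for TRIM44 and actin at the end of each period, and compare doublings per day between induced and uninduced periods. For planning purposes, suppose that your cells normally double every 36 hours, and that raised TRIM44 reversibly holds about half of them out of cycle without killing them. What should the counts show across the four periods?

A 36-hour doubling time gives you two doublings between passages, taking 200,000 cells per ml to 800,000. Myeloma lines generally keep growing to roughly one to two million per ml, so crowding and nutrient depletion should not flatten the uninduced counts enough to hide a difference. With half the cells out of cycle at any time, the growth rate halves, giving one doubling per passage.

Doxycycline can itself slow growth by inhibiting mitochondrial translation. However, your dose is about 1 µM, and substantial growth inhibition usually takes roughly ten times that or more. A small contribution is possible, but a halving is unlikely. Parental cells given the same schedule would measure it.

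Switching speed matters more for the shape of the curve. Induction typically takes hours to a day, and reversal perhaps one to three days as residual drug and TRIM44 clear, compared with your six-day periods. Even a pessimistic one-day half-life for doxycycline would leave about 60 ng/ml at the next feed, usually enough to sustain considerable expression. These lags should mainly blur the first count after each change.

If the same cells stayed arrested throughout, the cycling half would dilute them, giving about 500,000 and then 680,000 per ml. That would require a fixed nonresponding population, however, and your supposition is more naturally a continuing arrested fraction of one half.

You should therefore see fast, slow, fast and slow growth across the four periods. Expect about 800,000 per ml on day 3, 400,000 on days 6 and 9, 800,000 on days 12 and 15, and 400,000 on days 18 and 21, with days 6, 12 and 18 probably somewhat intermediate. That is roughly 0.67 doublings per day uninduced against 0.33 induced, with viability staying high and TRIM44 elevated on the day 9 and day 21 blots.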